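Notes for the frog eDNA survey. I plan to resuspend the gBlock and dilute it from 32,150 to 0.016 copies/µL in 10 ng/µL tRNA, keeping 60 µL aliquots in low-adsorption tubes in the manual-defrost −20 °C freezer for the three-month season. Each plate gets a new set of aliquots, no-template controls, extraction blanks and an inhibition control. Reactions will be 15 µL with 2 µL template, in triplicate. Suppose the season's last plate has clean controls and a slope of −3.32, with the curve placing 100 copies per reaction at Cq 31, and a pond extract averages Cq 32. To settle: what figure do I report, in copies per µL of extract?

The conversion depends on the last plate's standards still holding what their labels say, so I want to follow a gBlock molecule through the season. If it stuck to the tube or broke down, the curve would shift later and the pond estimate would be too high. A slope of −3.32 would not exclude that, since losing the same fraction at every dilution leaves the slope unchanged.

During dilution, the molecule repeatedly bumps into the wall. But it meets low-adsorption plastic and competes with roughly 2 × 10¹¹ tRNA molecules per microlitre, which outnumber it by millions to one even in the top standard. The carrier takes nearly all the available binding sites. The molecule then freezes and sits for three months without automatic defrost cycles, in conditions where damage to short double-stranded DNA is very slow. It thaws once, waits briefly on the bench with its carrier, and enters the reaction. For my answer to be wrong twofold, half the molecules would have to disappear, and nothing in that history makes such a loss likely.

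I also wonder whether a molecule reaches the well at all at the bottom of the series. At 0.016 copies/µL, only about 3% of reactions receive one. Those dilutions help define the detection limit and belong outside the linear fit, but the pond sample is just one cycle from the 100-copy point, well clear of such dropout.

I can therefore use the curve as it stands. Cq 32 corresponds to 100 × 10^(−1/3.32), or about 50 copies per reaction. Those copies arrived in 2 µL of template, so I divide by two, and the 15 µL reaction volume does not enter into it. I would report about 25 copies per µL of extract.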